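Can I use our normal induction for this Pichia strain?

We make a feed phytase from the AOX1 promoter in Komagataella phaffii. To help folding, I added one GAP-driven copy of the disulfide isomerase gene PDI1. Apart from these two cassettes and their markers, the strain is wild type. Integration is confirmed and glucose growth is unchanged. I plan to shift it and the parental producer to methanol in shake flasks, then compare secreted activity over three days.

Yes, use your normal induction. A single GAP-driven copy becomes a problem for methanol metabolism when it is the only source of an induced activator such as Mit1. The cell normally raises that activator steeply after the shift, and GAP does not keep pace. The result is less AOX1 and DAS expression, slower growth and delayed formaldehyde removal.

Your GAP cassette encodes a folding enzyme, and your wild-type background retains MIT1 under its own control. The activator supply has not been replaced, so there is no call for activator titration or special formaldehyde monitoring.

Take several independent transformants and replicate cultures of the parental producer. Start induction at equal cell density, give all flasks the same aeration and methanol additions, and sample daily. Record biomass and supernatant phytase activity, and run a gel to check the product. Report activity both per volume and per unit biomass so that a growth difference is not mistaken for better secretion. A consistent gain across transformants is good reason to keep the PDI1 cassette.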